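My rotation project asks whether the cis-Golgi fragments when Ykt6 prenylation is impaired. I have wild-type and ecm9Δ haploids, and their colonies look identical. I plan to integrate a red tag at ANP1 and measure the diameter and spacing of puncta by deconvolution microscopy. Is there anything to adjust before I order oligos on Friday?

Puncta report Golgi shape only if the mutant tolerates the marker and keeps it in place. Anp1 can fail on both counts in ecm9Δ, healthy colonies notwithstanding. The tagged strain may be unobtainable, and the protein's depletion from the Golgi could mimic altered cisternae even with a small tag.

Avoid the mannosylation pathway, including Mnn9 and Vrg4. Order oligos for C-terminal Yol107w-3×EGFP, which both backgrounds accept. Its cis specificity remains unconfirmed, so colocalize it with Anp1 in wild type. Compare whole-cell and punctate brightness across strains before measuring shapes.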